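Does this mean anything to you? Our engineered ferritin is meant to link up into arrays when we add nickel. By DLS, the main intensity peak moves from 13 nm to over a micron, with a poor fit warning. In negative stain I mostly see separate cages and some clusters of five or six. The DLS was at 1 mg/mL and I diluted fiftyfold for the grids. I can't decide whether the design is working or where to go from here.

My bet is that the cages do link, but weakly, and come apart on fiftyfold dilution, especially if the diluent lacked nickel. Acidic uranyl stain can also disrupt histidine coordination. Alternatively, a few large aggregates could be dominating the DLS, or large arrays might be lost during blotting and washing.

To distinguish these, spin the undiluted sample for ten minutes in a microfuge and measure the supernatant protein. A large loss means bulk assembly, while little loss suggests a minority of aggregates. Also mix protein and nickel on a slide and image it unwashed by differential interference contrast, alongside a protein-free control, to catch assemblies that grids may miss.

Then make grids at 1 mg/mL with brief adsorption and nickel in any washes, looking for regular packing. Check that EDTA reverses the DLS shift and that the parent ferritin doesn't respond to nickel.

If you find disordered clumps, titrate the nickel down and assemble overnight. If grids remain ambiguous, use cryo-EM or SAXS to test for order.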